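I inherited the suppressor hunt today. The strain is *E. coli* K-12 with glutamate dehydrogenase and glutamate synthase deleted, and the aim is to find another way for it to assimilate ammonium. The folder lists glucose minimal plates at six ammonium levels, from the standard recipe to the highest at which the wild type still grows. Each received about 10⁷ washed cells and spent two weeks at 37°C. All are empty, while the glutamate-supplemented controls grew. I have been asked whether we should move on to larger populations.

Before I blame rarity, I need to know whether a mutant could have grown had it been there. Selections like this can mislead when the agar holds only enough substrate for the efficient native pathway, leaving a makeshift route starved. But these plates already run up to the wild type's limit, and two weeks allows for slow colonies. I have no useful higher concentration to try, so scaling up is the sensible move.

I will grow several independent cultures with glutamate, wash them thoroughly, and spread about 10¹⁰ cells in total over plates from the existing recipes on which the wild type grows well. Viable counts will tell me how many cells I really tested.

In parallel, I will start serial transfers with limiting glutamate, so that the populations can divide and accumulate changes if more than one is needed. I will freeze samples and test them regularly without the supplement.

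Anything that grows gets purified and sequenced. If nothing does, I will record the cell numbers, concentrations and incubation time. There may simply be no accessible route in this background.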